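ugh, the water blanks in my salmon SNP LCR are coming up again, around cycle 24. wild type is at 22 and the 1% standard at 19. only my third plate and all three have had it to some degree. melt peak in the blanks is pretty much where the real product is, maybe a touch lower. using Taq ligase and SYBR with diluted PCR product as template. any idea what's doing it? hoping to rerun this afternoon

Most likely your probes are ligating without template, which gives nearly the same melt peak. Carryover is next, especially if blanks are erratic or getting earlier with each plate.

This afternoon, set up on ice to limit early joining, and run water, wild type and 1% under these conditions:

1. Keep the current mix as your reference.
2. Halve the probes and ligate 2°C warmer. A wider gap between blanks and 1% supports probe background.
3. Use fresh water, buffer and probe dilutions on an amplicon-free bench. Cleaner blanks indicate carryover.
4. Omit ligase. Any remaining rise suggests carried-over polymerase or another ligation-independent signal.

Keep whichever best separates 1% from wild type. If background persists, try the shortest reliable fluorescence read hold, since false ligation probably continues during it. Failing that, redesign blunt probe pairs with single-base overhangs. Meanwhile, your three-cycle gap is usable for calling 1% if replicates are tight.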